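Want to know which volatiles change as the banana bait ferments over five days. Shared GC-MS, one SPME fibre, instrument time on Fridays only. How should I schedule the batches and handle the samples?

Stagger the starts so that every age is ready on the same Friday, and run them fresh. With one fibre, expect about an hour per sample, or eight runs a day.

1. Freeze one large batch of banana puree in portions. Start a jar daily from Sunday to Friday, giving days five to zero, at 25 °C with vented lids and the same dose of any yeast.
2. Repeat for four Fridays to get independent replicates, randomising the run order.
3. Just before each extraction, put 2 g in a 20 mL headspace vial with an internal standard such as 2-octanol.
4. Equilibrate for 15 minutes at 30 °C, extract for 20, and desorb for five at 250 °C, if your fibre allows. Extract the next sample during the current run.
5. Start with a blank, and include an alkane series for retention indices.

Pilot days zero and five first to check overload and carryover. Rising ethanol and esters compete for the fibre, so treat peak areas as relative, and confirm key compounds with standards.

If weekend starts are impossible, or you want to follow individual jars, freeze daily aliquots in sealed vials and thaw each identically. Freezing can shift the profile, so compare one against fresh bait. Keep frozen spares either way, in case you lose a Friday.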